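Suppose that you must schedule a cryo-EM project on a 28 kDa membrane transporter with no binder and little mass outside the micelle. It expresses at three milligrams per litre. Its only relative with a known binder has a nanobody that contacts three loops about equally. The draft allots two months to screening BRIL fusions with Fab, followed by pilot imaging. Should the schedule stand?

Model answer: Poor expression commonly delays such projects, but this yield is sufficient.

The plan does rely on an added marker to orient a tiny particle, and motion between the two blurs the particle. This probably limits some BRIL fusions. Where a relative's nanobody grips one short loop, it can therefore be better to spend the first months grafting that loop with its supporting residues, and enlarging the nanobody with NabFab.

That route depends on an epitope that can be moved as a single segment. This one is shared among three loops, so transplanting any one would leave most of the binding surface behind, and no other donor exists. BRIL has worked for other proteins and is the reasonable choice in these circumstances. The schedule should stand, with no time added for grafting: screen the fusions, add the Fab and proceed to the pilot.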